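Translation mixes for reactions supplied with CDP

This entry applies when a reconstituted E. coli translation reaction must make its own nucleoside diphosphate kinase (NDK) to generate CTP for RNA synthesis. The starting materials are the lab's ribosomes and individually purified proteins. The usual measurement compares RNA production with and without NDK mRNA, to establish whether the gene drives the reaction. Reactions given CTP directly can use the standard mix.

1. Exclude both NDK and trigger factor. Omitting NDK alone is insufficient, because this nonessential chaperone can carry host NDK activity that resists stringent repurification.
2. Affinity-purify the other tagged proteins twice under stringent conditions, since trace contamination can mask gene dependence.
3. Wash ribosomes twice with buffered 0.33 M KCl and 1% Triton X-100 to reduce bound NDK, then restore low salt.
4. Reserve some less purified mix for expression checks, because cleaning costs yield.
5. Confirm each batch responds to NDK mRNA, as the supporting evidence comes from one laboratory.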